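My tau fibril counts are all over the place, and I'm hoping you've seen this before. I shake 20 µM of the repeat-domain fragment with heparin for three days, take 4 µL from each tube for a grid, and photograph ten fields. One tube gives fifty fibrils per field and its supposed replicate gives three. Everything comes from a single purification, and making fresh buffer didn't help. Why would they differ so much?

My best bet is sampling and grid preparation. Tau fibrils clump and settle, and adsorption varies between grids, so ten fields can differ that much even when the tubes contain equal fibril mass.

To find out, mix both tubes, spin 50 µL of each at 100,000 g for 30 minutes, and run equivalent amounts of total, supernatant and pellet on SDS-PAGE. Thioflavin T, at about 20 µM against a heparin blank, gives a quicker cross-check.

If the tubes agree, the grids are misleading you. Resuspend immediately before sampling, use freshly glow-discharged grids, fix the adsorption time at one minute, and photograph preset positions across several squares. Scan at low magnification too, as the missing fibrils may be in a few tangles. I'd use pelleting for quantity and keep EM for morphology.

If the tubes really differ, variable nucleation is likeliest, with day three catching one still lagging. Split one master mix, with about 5 µM heparin, keep volumes and shaking identical, and follow thioflavin T to a plateau. Next comes cysteine oxidation, since four-repeat tau can form an internal disulfide that inhibits assembly. For that construct, add 1 mM fresh DTT daily.

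Should the scatter persist, add 1 to 2% sonicated preformed fibrils to bypass nucleation, provided that nucleation isn't what you're studying.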